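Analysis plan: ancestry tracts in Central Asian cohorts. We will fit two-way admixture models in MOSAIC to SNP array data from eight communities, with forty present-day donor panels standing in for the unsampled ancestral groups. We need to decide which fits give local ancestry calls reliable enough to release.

Release will depend on expected accuracy, E[r²], read together with Rst, which measures how differently the donor panels relate to the two sources. After reconstructing sources a and b from their assigned segments, we will estimate each one's Fst (F) to every panel p, then average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels. In real human MOSAIC fits, this quantity follows expected accuracy modestly, whereas Fst between the sources is essentially uncorrelated with it. We will tabulate all three values, and no cohort will qualify on high source Fst alone.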